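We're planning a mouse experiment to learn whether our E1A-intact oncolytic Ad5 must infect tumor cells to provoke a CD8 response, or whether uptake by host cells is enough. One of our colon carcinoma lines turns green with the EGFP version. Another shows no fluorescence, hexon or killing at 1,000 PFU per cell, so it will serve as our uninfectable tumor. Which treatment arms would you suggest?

First establish whether that second line really excludes the virus, because your conclusion depends on it. Mouse cells can admit Ad5 and stall after early gene expression. They may then lack all three of your signals while expressing E1A, increasing MHC I and CD80, and forming responsive tumors. You could wrongly credit their regression to host uptake alone.

Expose both lines and a permissive human control to 0, 10, 100 and 1,000 PFU per cell. Run E1A Westerns at 24 and 48 hours, with an immediately washed sample for carryover. Check weak bands by RT-qPCR, including a reaction without reverse transcriptase.

If new E1A appears, retain the line as a model of stalled infection and measure both surface markers on all live cells. Your negative comparator must lack E1A at the top dose while the human control is positive.

Then compare vehicle, live virus and UV-inactivated virus, adding unarmed vector if yours is armed, and test CD8 depletion. The precedent is a single line and backbone, so your own tumors' responses need measuring.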